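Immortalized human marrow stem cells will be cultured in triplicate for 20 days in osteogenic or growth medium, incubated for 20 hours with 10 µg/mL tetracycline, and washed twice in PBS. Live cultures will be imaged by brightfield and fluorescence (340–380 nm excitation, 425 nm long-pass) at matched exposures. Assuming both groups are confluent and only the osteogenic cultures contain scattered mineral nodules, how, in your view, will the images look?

Tetracycline chelates calcium at the surface of calcium phosphate mineral, where it accumulates and fluoresces yellow-green under near-ultraviolet light. The 340–380 nm excitation and 425 nm long-pass filter suit this label, and two PBS washes remove most free drug while leaving the mineral-bound fraction.

Cells also autofluoresce at these wavelengths and may retain a little tetracycline, but that signal is weak and diffuse compared with label concentrated on mineral. Both groups are confluent, receive the same dose and are imaged at matched exposures, so the growth-medium cultures will display that background directly. It would not produce bright patches confined to nodules.

In brightfield, both groups should show a continuous cell layer, with scattered dark, granular deposits only in the osteogenic wells. Under fluorescence, those deposits should appear as bright green to yellow-green patches against a dim background, matching their brightfield positions. The growth-medium wells should be nearly dark, with at most a faint, even, bluish-green glow and no bright nodules.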